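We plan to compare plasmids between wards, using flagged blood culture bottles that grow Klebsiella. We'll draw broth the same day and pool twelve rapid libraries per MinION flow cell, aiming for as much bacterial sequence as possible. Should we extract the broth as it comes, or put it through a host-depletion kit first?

Your second option adds a treatment upstream of a delicate detector. Whatever accompanies a sample can hinder its measurement, so a preparation richer in target may give less signal. DNA from sheep nasal swabs, for instance, can inhibit PCR so strongly that diluting it reveals more mycoplasma carriers.

Your detector is the pores. Depleted extracts can be impure and kill them quickly, probably through contaminant carryover. You would then get too few reads, and might score a shared plasmid as absent.

Take the first option, because culture has already done most of the enriching. Only about 30–40% of the sequence is human, so even perfect depletion offers roughly 1.6 times the bacterial data, while risking all twelve samples. Put 1–1.5 mL of untreated broth through an inhibitor-removal kit such as BiOstic Bacteremia. If A260/230 is below 2.2, clean with 1.8× AMPure XP beads and remeasure, leaving out anything that stays impure. Discard the human reads computationally afterwards.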